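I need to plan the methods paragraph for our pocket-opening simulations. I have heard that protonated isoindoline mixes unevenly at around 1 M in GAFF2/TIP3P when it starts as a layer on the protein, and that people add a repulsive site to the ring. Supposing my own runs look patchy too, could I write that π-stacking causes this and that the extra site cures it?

I can state the uneven mixing plainly, but for its cause I should write "probably π-stacking". A crowded starting layer might just disperse slowly through less specific contacts, and patchiness alone cannot separate those accounts.

To say more, I need about 20 ns of unmodified probe and counterions, randomly dispersed in water at my working concentration. I'll examine ring-centre radial distributions, cluster sizes and ring angles. Lasting parallel clusters would let me write "supports stacking". Disordered ones would suggest other association. An even mixture would point towards the layer or protein surface, and I would try a dispersed start with the protein.

Only persistent clusters would send me to the uncharged ring-centre dummy, acting solely between probes, with Rmin = 12 Å and ε = 0.0001 kcal/mol. Isoindoline carrying it distributes evenly, but crediting the dummy requires a pair of runs that differ in nothing else.

I'll draft the paragraph with "probably", confine it to this model and concentration, and run those checks before strengthening either claim.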